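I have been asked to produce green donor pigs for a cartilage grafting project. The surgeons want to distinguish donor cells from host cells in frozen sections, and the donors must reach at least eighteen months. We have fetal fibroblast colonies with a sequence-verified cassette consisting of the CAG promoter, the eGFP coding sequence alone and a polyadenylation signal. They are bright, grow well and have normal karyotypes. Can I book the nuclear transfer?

Strong CAG expression would worry me if it drove H2B-eGFP. Such pigs can look normal at birth and develop severe neurodegeneration at three to five months, probably from excess histone fusion. That would call for a dimmer knock-in expressed from the beta-actin transcript.

Our cassette, however, makes free eGFP with no histone attached, and pigs tolerate that under CAG. The surgeons only need to identify cells, so there is nothing to redesign. I will book the transfer with these colonies, confirm fluorescence in the founders' cartilage and provide routine veterinary monitoring.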